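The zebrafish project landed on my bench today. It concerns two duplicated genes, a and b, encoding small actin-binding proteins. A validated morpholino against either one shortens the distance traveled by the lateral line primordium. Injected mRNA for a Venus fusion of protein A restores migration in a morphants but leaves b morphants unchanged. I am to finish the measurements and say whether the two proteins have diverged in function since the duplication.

A quick write-up would credit evolution with a difference that Venus might have caused. With a fluorescent protein attached, A could retain enough activity to cover its own absence while lacking the activity, or access to partners, needed to cover B's. Native A might do both. The good rescue of a morphants cannot separate these possibilities, even though the measurement is identical.

Above all, then, I need embryos that lack B and receive A with nothing fused to it. My plan has five parts.

First, I will make untagged A and B mRNAs that lack the morpholino target sites, with a separate fluorescent mRNA in the mix to identify well-injected embryos.

Second, I will split each morphant group among tracer only, untagged A, untagged B and the Venus fusion, keeping control siblings from the same clutch.

Third, I will compare protein levels by immunoblot at the stage I score. Injected mRNA decays, and unequal amounts could look like an effect of Venus.

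Fourth, I will measure migration in stage-matched embryos and set every rescue against both tracer-only morphants and controls.

Fifth, I will interpret each direction on its own, and treat neuromast number as a separate question. Recovery of b morphants with untagged A would mean that A can do B's job in migration at the level supplied. Continued failure would support a B-specific role, provided that A is adequately expressed and rescues a morphants, and that B rescues b morphants.

Had the fusion rescued b morphants, I could have accepted that as substitution. The direct evidence for misleading failures is slim and comes from cultured cells, and tags are often harmless, so only the parallel injections will tell me about these fish. For now my summary says that Venus-tagged A rescues loss of A but not B, and that replacement by native A is untested.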